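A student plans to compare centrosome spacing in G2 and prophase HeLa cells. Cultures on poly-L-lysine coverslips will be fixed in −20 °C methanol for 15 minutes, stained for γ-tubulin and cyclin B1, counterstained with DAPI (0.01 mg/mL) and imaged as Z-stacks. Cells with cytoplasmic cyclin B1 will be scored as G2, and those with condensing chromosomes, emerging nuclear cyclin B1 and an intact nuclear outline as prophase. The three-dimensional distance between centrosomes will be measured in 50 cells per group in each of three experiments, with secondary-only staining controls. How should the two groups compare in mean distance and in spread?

Duplicated centrosomes remain tethered through most of G2, so they usually appear as two neighbouring γ-tubulin spots. Near mitotic entry, Nek2 helps release the linker and the motor Eg5 drives them apart around the nucleus. This overlaps with cyclin B1 entering the nucleus and the chromosomes condensing.

The G2 group should therefore consist mostly of close pairs, with a few that have separated early. Prophase cells will be caught at different points in the movement. HeLa cells also vary in timing, with some placing their centrosomes on opposite sides of the nucleus before envelope breakdown and others completing separation afterwards.

Could methanol fixation distort the comparison? It can shrink and flatten cells, particularly in depth. However, both groups come from the same coverslips, and modest shrinkage would not erase a severalfold difference in spacing. The Z-stacks also prevent vertically separated centrosomes from being mistaken for close pairs. Fifty cells per group in each of three experiments should be ample to show the pattern consistently.

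Prophase cells should have both the greater mean distance and the wider absolute spread. As rough estimates, most G2 pairs will lie within 1–3 μm, with a small tail of larger values, while prophase distances will range from a couple of micrometres to 10 μm or more.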